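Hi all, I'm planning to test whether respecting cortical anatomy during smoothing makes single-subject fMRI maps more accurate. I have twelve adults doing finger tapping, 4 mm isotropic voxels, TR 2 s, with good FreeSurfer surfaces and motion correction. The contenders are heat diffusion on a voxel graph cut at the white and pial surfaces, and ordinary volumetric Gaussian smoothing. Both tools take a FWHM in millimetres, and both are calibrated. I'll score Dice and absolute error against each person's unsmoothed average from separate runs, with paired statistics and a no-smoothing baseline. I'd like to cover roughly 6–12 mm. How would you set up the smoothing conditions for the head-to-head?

I start with one voxel on the bank of the central sulcus. At 4 mm it is wider than the cortex is thick. Under the Gaussian, its value spreads in all directions, into white matter, CSF and the opposite bank. On the cut graph it can travel only through the few connections that survive along the ribbon. At the same stated FWHM, it therefore gets averaged with considerably fewer neighbours, keeping more of its amplitude and more of its noise.

Calibration rules out a units mistake, and I accept that each tool spreads as far as it claims where it is free to do so. It does not make a kernel confined to a sheet average as much as one filling a volume. Good surfaces and motion correction make misplaced boundaries a lesser worry, but leave this difference intact.

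Then that voxel is scored against an unsmoothed average. The separate runs prevent shared noise from inflating agreement, yet the reference is sharp, and at 6–12 mm blurring may well dominate the error. Whichever method effectively smooths less could win on both Dice and absolute error. Paired statistics would only make that advantage look consistent, and the no-smoothing baseline would not show whether a narrower Gaussian could have done equally well. Simply pairing 6 with 6 and 12 with 12 therefore risks crediting anatomy for gentler smoothing.

I would run the graph method at 6, 8, 10 and 12 mm and pair each setting with a Gaussian that removes the same amount of noise. For each subject, pass identical white-noise volumes through both tools, measure the remaining variance within the grey matter mask used for scoring, and adjust the Gaussian width until the two agree, letting it fall below 6 mm. If the matched widths prove close to nominal, keep the simple pairs. Otherwise, make the matched pairs the primary comparison, where a graph advantage would be reasonable evidence that following the anatomy itself helps.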